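What leaves with the material you throw away?

For bacteria engineered to make a fluorinated sugar phosphate, it can be nearly all the product. This builds up outside the cells, possibly escaping through fluoride-injured membranes, so pouring off the medium makes successful synthesis look like failure.

For mouse intestine cultured overnight, it can be the responding cells. The lining's fingerlike villi detach, and RNA from the remaining tissue may show no reaction to a stimulus. Both harvests reject the fraction richest in signal.

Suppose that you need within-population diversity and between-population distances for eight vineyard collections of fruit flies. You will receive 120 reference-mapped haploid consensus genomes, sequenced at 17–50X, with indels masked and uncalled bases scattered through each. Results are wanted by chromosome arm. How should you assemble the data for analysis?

Patchy data invite trimming, which biases any measurement concentrated in the trimmed part. Variable sites are especially prone to missing calls, so they correspond to the medium and villi. Requiring near-complete sites would make the vineyards look uniform and reference-like, while disguising depth bias. Unlike villi, missing calls cannot be spun back down, so control depth when selecting genomes:

1. Calculate distances over every site called in both members of a pair.
2. Plot distance to the reference against depth, and set a minimum where it levels out.
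3. Average within and between populations using genomes above that minimum, tolerating gaps.
4. For populations lacking two deep genomes, report diversity relative to depth-matched genomes from a well-sampled collection.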